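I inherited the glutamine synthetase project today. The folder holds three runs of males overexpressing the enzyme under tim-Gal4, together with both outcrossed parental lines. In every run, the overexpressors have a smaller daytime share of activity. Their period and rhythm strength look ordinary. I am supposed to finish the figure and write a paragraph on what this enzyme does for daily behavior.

What else separates these flies from their controls? Only they bear the burden of making a Gal4-driven protein. Under tim-Gal4, even an irrelevant protein can redistribute activity while rhythms stay normal, and repeating the run would simply repeat that artifact.

I'll drive background-matched lacZ and luciferase beside the enzyme, with every parental control included. From each fly's day and night means, I'll calculate (day − night)/(day + night) and compare genotypes directly. The enzyme must differ from both reporters as well as its parents. If the reporters reproduce the shift, my paragraph will report no evidence of a specific effect.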